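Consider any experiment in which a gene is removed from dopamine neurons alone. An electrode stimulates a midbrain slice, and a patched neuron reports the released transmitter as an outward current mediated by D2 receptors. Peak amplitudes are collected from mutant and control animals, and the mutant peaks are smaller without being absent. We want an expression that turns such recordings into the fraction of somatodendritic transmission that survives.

Suppress norepinephrine axons in both genotypes before forming any ratio. The need follows from what the electrode excites.

Let D be the normal current due to dopamine neurons, f the surviving fraction, and N the D2 current due to norepinephrine axons, which keep the gene. If the inputs add approximately, controls give D + N and mutants give fD + N. Their ratio is

(fD + N)/(D + N) = f + (1 − f)N/(D + N).

The second term is an upward bias. When f is small, even a modest N can form half the mutant signal. Sulpiride subtraction cannot isolate D, because sulpiride blocks both terms.

The α2 agonist UK14,304 inhibits N through autoreceptors. Record baseline B, apply 1 µM for about eight minutes, and average three plateau peaks as U. Verify that 1 µM idazoxan returns the response toward B. Then

f ≈ mean U(mutant) / mean U(control).

The model predicts similar values of B − U in both genotypes. Equal proportional losses would instead suggest rundown or an action on dopamine neurons. Because suppression may be incomplete and receptors respond nonlinearly, this estimate describes drug-resistant transmission and only indirectly reflects release.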